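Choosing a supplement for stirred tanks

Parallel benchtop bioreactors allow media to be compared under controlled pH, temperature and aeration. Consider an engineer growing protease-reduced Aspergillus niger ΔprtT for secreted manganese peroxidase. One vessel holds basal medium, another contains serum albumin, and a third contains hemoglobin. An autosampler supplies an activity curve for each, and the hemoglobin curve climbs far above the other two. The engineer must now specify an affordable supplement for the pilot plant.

It is tempting to assign the gap between the two proteins to heme. However, proteins are not interchangeable as supplements. Albumin may give only a few times the basal activity, while soy or milk, which supply no heme, can match hemoglobin's gain of tenfold or more. This can hold even after prtT is deleted. Diversion of the remaining proteases is a possible but unproven explanation.

Prepare 50 g/L stocks of soy protein and skim milk, and autoclave them for 15 minutes. Charge separate vessels with 5 g/L soy or 7.5 g/L milk. Run basal medium, freshly prepared hemin and protein-matched hemoglobin alongside. Filter the hemoglobin, since autoclaving it can cost half the titre or more. Sample for four days, because basal activity may peak early.

At each time, subtract assay blanks and divide the candidate's gain over basal medium by hemoglobin's gain. A ratio of about one or higher identifies a replacement, provided the process tolerates an undefined medium and harder purification. Experience with hemin varies among laboratories, so also try it on top of the best protein before ruling it out.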